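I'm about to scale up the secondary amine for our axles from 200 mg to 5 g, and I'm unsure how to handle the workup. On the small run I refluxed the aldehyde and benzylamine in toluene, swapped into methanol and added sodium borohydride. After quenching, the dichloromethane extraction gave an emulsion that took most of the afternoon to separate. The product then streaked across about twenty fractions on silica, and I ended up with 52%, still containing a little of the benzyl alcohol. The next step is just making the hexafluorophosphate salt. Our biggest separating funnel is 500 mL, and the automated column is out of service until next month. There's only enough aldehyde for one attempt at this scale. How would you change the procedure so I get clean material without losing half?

I'd skip the column and precipitate the hydrochloride, leaving the alcohol in solution. Rehearse on 200 mg first.

The alcohol suggests leftover aldehyde, so use 1.05 equivalents of benzylamine under Dean-Stark reflux until NMR shows none. Reduce in dry methanol (75 mL), adding borohydride (2 equivalents) portionwise at 0 °C, then warm until the imine disappears.

Quench with water and evaporate the methanol, which encourages emulsions. Partition between ethyl acetate (150 mL) and 1 M NaOH (75 mL), re-extract, wash with brine, dry and concentrate. Filter any emulsion through Celite.

Dissolve in ether, add ethereal HCl (1.2 equivalents), filter and wash. Recrystallise from ethanol if needed. Add saturated aqueous ammonium hexafluorophosphate (3 equivalents) to the salt in warm methanol, precipitate with water and wash thoroughly, since chloride hinders threading. Keep all filtrates.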